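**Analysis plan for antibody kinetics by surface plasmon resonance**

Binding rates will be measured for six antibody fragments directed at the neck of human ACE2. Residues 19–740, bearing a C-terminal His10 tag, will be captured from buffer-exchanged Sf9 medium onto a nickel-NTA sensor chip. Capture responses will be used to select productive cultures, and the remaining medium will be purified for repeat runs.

A nickel surface captures ACE2 through its tag, which this zinc carboxypeptidase can cut away during culture. Low responses may therefore conceal normal secretion. As turnover is irrelevant here, we will express the pocket-blocked T371W variant without EDTA, anticipating around 10 mg/L on purification. Preserving tags with EDTA instead would limit us to 1 mg/L or less. Those figures may shift with linker, host or harvest time. Before rejecting any culture, we will blot its medium for ACE2 and His, reading strong ACE2 with weak His as tag removal.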